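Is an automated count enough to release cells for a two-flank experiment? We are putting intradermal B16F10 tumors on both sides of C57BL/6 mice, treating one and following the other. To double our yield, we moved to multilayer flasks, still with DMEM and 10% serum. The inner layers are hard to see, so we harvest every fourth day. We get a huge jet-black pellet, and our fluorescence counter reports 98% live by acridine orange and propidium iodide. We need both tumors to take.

Releasing on that readout would pass a batch likely to leave you with undersized or missing tumors, and a failure on either flank costs you the pair. Propidium iodide tests membrane integrity, just as trypan blue does. Neither detects the change in B16F10 grown to 80–100% confluence, when cells darken, extend dendrites and become poorer at forming tumors. Jet black after four unobserved days points strongly that way.

Retire this batch and go back to frozen stock. Split initially at 50–60%, then remain under 80% for all three to five passages. Since you cannot see the inner layers, seed an ordinary flask with the same cells and medium per square centimeter as a guide, and confirm density from your harvest counts. Get extra yield by adding surface area.

Look in the tube whenever you spin. Release cells when the pellet is gray or white and viability is at least 95%. The evidence for color is from a single lab, and pigment may merely mark crowding, so record it alongside your day-4 diameters on both flanks.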